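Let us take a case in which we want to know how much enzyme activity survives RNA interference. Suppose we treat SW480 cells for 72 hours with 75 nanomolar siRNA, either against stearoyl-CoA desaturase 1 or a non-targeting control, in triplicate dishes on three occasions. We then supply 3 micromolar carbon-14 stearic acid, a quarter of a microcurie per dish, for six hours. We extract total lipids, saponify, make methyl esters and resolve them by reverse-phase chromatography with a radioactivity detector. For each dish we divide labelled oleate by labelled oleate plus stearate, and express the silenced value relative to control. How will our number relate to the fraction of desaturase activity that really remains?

Our number will be a reasonable estimate of the activity remaining in the intact cells, tending to read somewhat high if the controls convert a large share of their label.

We might wonder whether silenced cells take up less stearate and so merely appear to desaturate less. However, we divide product by product plus substrate recovered from the same dish. If uptake or cell number halves, both peaks shrink together and the quotient is unchanged. Uptake would matter if it substantially altered the substrate pool available to the enzyme, which is unlikely with only 3 micromolar label. Saponification also ensures that we count fatty acids already incorporated into complex lipids.

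The proportionality is closest at low conversion, because a fraction cannot keep rising in step with activity. As a rough first-order illustration, if controls convert 20% of their label, cells with a quarter of the activity convert about 5.4%, and we obtain 27% in place of 25%. We can therefore report our value as approximate residual desaturase activity relative to control.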